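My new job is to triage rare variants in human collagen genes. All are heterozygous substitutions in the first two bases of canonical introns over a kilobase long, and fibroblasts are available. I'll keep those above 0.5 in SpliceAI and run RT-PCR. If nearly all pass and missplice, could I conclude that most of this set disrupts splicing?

I'm discarding by threshold before testing, which distorts results when some true cases lack what the threshold measures. Sizing PCR products likewise passes over fly mutants whose bands look normal although their protein is undetectable.

For SpliceAI, the danger would be branchpoint variants, which can score zero. They need their own map-based selection, along with new acceptor dinucleotides downstream of the branchpoint.

Those lie near an intron's far end, however. Mine all change the essential donor bases, roughly a kilobase or more away, and donor loss is a textbook defect that SpliceAI detects well. The conclusion about splicing would stand. I'll apply the usual cutoff and design the primers.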